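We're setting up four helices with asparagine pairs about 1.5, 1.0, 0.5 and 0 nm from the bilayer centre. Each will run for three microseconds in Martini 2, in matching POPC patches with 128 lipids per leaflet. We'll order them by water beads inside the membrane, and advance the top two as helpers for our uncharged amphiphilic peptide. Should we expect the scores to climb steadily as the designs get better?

Stress from unequal leaflets is a common worry with membrane defects, but yours are balanced. My concern is that a design has to do two things to score well, and you need only one of them. Such measures report just the subset of successes that happen to do both. Virologists see this with foamy virus reporters that require a viral activator as well as infection: many infected cells never light up.

For you, the needed thing is easier crossing, and the surplus one is water entry. In these simulations, water can peak at intermediate residue depth and then decline, even as the barrier continues to fall. Your central design could score like your shallowest and be cut, despite perhaps being the best. This hasn't held uniformly across labs, so confirm it with your peptide.

The reason is that polar residues at the midplane can make room by depleting lipid tails without recruiting water. Add a polyleucine reference and take two counts around each helix. Count tail beads within 2.0 nm laterally and 0.5 nm of the centre vertically, and water beads within 2.5 nm and 2.0 nm respectively. Put tail depletion first, using water to separate similar designs, and prefer the deeper pair if replica errors leave the order unresolved. Then check your top two by free-energy calculation, with the wettest design as a contrast.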